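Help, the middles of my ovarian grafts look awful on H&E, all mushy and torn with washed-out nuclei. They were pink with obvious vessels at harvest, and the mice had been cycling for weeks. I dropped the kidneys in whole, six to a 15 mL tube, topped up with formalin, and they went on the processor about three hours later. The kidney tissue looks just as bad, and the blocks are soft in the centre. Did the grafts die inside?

Almost certainly not. Vascularised grafts, cycling mice and equally bad kidney point to underfixation and incomplete processing. Three hours in a crowded tube is far too little.

1. To rescue them, melt one block, remove the wax in xylene, rehydrate through alcohols, and bisect beside the graft. Refix overnight and reprocess on a longer cycle. If it improves, do the rest. Sectioning should get better, but lost nuclear detail won't return.
2. Next time, cut a 3 mm slice containing the graft and fix for about 24 hours, rocking, in 10 to 20 volumes of neutral buffered formalin.
3. If a well-fixed kidney is still soft, have the processor reagents checked.

True necrosis after weeks would usually leave macrophages, scarring or calcification within the graft, beside normal kidney. Don't score follicles in the damaged areas.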